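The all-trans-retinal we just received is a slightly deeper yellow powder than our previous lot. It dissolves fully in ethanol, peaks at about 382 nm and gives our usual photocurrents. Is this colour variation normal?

Yes, that's normal, and you can use the new lot as usual. All-trans-retinal ranges from bright yellow to yellow-orange, and the shade depends on crystal size and how tightly the powder is packed. Coarser crystals generally look deeper in colour than a fine powder of the same material.

Your checks tell you much more than the appearance does. A peak at about 382 nm is right for ethanol, complete dissolution argues against appreciable polymerised material, and normal photocurrents show that it does the job you bought it for. There's no need for further testing.

If you'd like to match stocks between lots, you can get the concentration from the spectrum you already have, using an extinction coefficient of about 43,000 per molar per centimetre. A 10 µM solution should read about 0.43 in a 1 cm cuvette. This is often more accurate than weighing out a milligram or two. Save that spectrum with the lot number, since it makes a handy reference as the stock ages.

To keep it in good condition, store the powder tightly closed and dark at -20 °C or below, ideally under argon or nitrogen. Let the vial reach room temperature before opening so that moisture doesn't condense inside. Make stocks at 10 to 100 mM in ethanol or DMSO under dim or red light, then freeze them as small aliquots in amber or foil-wrapped tubes. They should keep for months at -80 °C. Screw caps with O-rings are worth using for ethanol, which otherwise slowly evaporates. Dilute into medium or buffer on the day, as retinal is much less stable in water.

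The changes that would matter later are powder turning brown or sticky, an insoluble residue, or a main peak that shrinks or moves to shorter wavelengths. If an old aliquot shows a changed spectrum or gives weaker currents, just make a fresh stock from the powder.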